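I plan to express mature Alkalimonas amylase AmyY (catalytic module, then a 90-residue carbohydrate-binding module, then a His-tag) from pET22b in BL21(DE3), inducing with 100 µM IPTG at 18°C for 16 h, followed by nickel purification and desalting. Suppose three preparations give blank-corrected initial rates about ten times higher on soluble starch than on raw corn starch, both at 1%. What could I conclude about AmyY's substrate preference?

One thing to consider is whether the purified enzyme still has its binding module, since linkers can be clipped in E. coli and the bare catalytic module would probably do poorly on granules. Your tag lies beyond the binding module, however, so a catalytic fragment would lose it and mostly flow through the nickel column. To create a tenfold gap from equal rates, about 90% of the enzyme would have to be clipped, even if the fragment were inactive on granules. That is unlikely after this purification, and the loss of roughly 10 kDa would be obvious on a gel.

The other consideration is how much substrate the enzyme can reach. Both suspensions contain about 60 mM glucose units, but soluble starch exposes much of that, whereas granules mainly expose their surfaces. Granules about 15 µm across provide roughly 3 square metres per litre at 1%, enough for something like 100 nM enzyme as a monolayer, with fewer productive sites than that. At high enzyme doses, the raw starch rate could therefore level off while the soluble rate keeps rising. This could shift the ratio severalfold, but limited access is itself part of what makes raw starch a harder substrate, and it is unlikely to reverse the ranking. Checking that halving the enzyme halves both rates, with the granules kept suspended, will show whether the ratio depends on dose.

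You could conclude that AmyY hydrolyses soluble starch about ten times faster than raw corn starch at 1% under your assay conditions, which is an ordinary preference even for an amylase with a binding module. Report it with the enzyme concentration, pH and temperature. It is not a ratio of binding affinities or specificity constants, and it does not imply that the module is inactive.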